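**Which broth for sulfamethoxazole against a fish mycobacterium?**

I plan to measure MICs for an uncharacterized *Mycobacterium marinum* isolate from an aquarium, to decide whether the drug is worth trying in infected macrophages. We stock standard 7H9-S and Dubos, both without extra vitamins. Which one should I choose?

Compare MICs with and without vitamin B12, which neither broth supplies. In *M. tuberculosis* with defective MetH methionine synthase, B12 strongly increases sulfamethoxazole susceptibility, so omitting it can mask intracellular activity. For your species that is only a risk, and the direction could differ: B12 restores resistance in MetH-intact *M. smegmatis* that cannot make it.

Start with 7H9-S alone, with 0.3 mM B12, and with B12 plus 1 mM methionine to assess reversal. Include a MetH-intact *M. marinum* and check drug-free growth. If nothing moves, keep plain broth. Otherwise, check both strains in macrophages.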